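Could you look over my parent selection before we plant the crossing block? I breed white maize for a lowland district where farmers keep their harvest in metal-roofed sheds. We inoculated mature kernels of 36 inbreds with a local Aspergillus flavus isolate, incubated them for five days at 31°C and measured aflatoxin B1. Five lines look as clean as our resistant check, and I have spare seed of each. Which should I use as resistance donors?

Retest all five at 35°C before choosing, alongside a fresh 31°C set, using intact, living kernels and resistant and susceptible checks. Adjust the upper temperature to match shed records. Heat can weaken a kernel's resistance while the fungus still makes abundant toxin, so a line that is clean at 31°C may become as contaminated as a susceptible one. Take each line's higher mean toxin level across the two temperatures, and favour the lowest. Keep the hot results even if the checks converge. Few lines have been examined this way, so only testing will show whether yours hold.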